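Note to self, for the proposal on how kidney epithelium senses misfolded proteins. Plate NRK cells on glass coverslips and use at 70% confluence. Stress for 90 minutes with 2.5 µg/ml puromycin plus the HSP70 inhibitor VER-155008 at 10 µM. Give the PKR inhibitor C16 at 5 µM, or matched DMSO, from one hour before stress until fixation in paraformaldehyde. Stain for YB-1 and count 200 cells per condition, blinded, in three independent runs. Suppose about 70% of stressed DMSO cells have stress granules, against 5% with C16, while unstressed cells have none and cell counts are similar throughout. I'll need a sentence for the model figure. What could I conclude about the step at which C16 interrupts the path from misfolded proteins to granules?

What you count is a cell in which YB-1 has gathered into visible spots. For that to happen, puromycin must release faulty chains from working ribosomes, the cell must respond, untranslated messenger RNA must condense, and YB-1 must join it. A fall from 70% to 5% could reflect a break anywhere along that route.

Could the fall be trivial? Similar cell counts argue against the responding cells having detached. Matched DMSO covers the solvent, and blinded scoring across three runs makes chance or wishful counting unlikely. I would accept the effect as real.

It is tempting to place it at PKR, since PKR phosphorylates eIF2α, which slows initiation and favours granules. But C16 competes at an ATP pocket, and at 5 µM it may well inhibit other kinases. Nothing here measures PKR activity. Even showing less phosphorylated eIF2α would leave open whether the drug also prevents granules from assembling.

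Now picture two treated cells. One never senses the misfolded proteins. The other senses them and shuts down initiation normally, but cannot condense its RNA. Both show diffuse YB-1. So would a third cell that builds granules but fails to recruit YB-1 into them. Because C16 arrives an hour early, it could even reduce the supply of faulty chains by slowing translation. Your unstressed cells separate none of these, since they have no granules to lose.

I would therefore write, "C16 suppresses the appearance of YB-1-positive granules during proteotoxic stress, at a step that remains to be determined," and keep the inhibitory bar off PKR. I am confident of that wording, while a sensing role remains a hypothesis. For the proposal, add one check, giving the same C16 treatment before hippuristanol, which induces granules by blocking initiation directly. If those granules vanish too, suspect assembly or YB-1 recruitment, whereas their survival would point to an earlier step.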